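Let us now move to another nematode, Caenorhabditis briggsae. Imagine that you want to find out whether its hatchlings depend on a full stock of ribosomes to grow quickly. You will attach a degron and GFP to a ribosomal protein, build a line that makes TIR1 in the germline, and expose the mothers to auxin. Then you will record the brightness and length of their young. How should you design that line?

Think hardest about the promoter, because germline expression does not guarantee depleted offspring. In C. elegans, maternal auxin lowers hatchling RPS-26 and slows early growth with sun-1p::TIR1, while a gld-1p line leaves the hatchling level untouched. That result concerns one protein in one species, so in C. briggsae it is something to check for.

Build with sun-1p first. Borrow the C. elegans regimen of 250 µM auxin for 24 hours from L4, then hatch without auxin. Compare newborn GFP per pixel against untreated controls of that strain, using a tenth less as a rough guide. Proceed to growth when you see the drop.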